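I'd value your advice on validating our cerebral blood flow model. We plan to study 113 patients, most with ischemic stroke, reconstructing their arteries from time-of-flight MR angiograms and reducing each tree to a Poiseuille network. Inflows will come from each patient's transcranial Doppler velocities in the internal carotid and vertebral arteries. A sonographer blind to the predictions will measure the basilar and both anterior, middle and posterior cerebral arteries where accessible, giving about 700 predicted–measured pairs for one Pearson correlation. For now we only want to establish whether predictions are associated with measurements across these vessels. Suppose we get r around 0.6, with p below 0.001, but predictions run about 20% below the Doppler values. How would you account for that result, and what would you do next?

The obvious reading is that predictions track measurements moderately well but run low. Arteries within a patient are correlated, so pooling overstates precision. Could that create the significance? Even counting only 113 independent observations, r = 0.6 gives t of roughly 8, leaving p far below 0.001.

A uniform 20% shortfall doesn't affect r. It could arise because Doppler usually follows the fastest blood whereas the model averages across the lumen, or because branch radii are overestimated by roughly 12%. Next, I would check velocity definitions and radii, plot differences by artery, and bootstrap by patient for the confidence interval. The association you set out to establish holds.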